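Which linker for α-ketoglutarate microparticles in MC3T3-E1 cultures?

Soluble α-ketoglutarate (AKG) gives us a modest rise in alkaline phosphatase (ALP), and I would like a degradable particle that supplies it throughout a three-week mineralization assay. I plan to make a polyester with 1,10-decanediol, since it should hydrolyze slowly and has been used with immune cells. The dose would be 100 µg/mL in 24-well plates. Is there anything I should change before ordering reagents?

Order 1,8-octanediol instead. The diol can reverse the outcome: decanediol particles suppress ALP and amplify inflammation in stimulated macrophages, whereas octanediol particles promote differentiation with little macrophage effect. Pre-osteoblasts engulf these particles, and every AKG released comes with one diol, so tolerability matters more than slow hydrolysis.

Stir equal masses of AKG and octanediol at 120 °C under vacuum for 36 hours without catalyst. Precipitate from dichloromethane into methanol. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, and probe-sonicate for two minutes, since smaller particles work at lower doses. Titrate around 20–30 µg per well.

Your planned dose would release at most 100/284, or 0.35 mM, decanediol, where 284 is the repeat-unit mass. That is below the roughly 1 mM at which free decanediol slows growth, but uptake may concentrate it inside cells. The evidence covers only two diols, so test your finished particles. ALP and mineralization should beat untreated, diol-only and size-matched PLGA controls. Also check macrophages with and without lipopolysaccharide.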